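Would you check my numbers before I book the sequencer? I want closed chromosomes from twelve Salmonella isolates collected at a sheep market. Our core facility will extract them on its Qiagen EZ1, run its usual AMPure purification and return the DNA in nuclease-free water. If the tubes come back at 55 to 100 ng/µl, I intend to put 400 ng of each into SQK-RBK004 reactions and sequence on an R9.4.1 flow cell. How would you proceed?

Your numbers are right, so use 400 ng per isolate.

The case that needs different handling is eluate taken straight from the EZ1. More than 2 µl of that inhibits rapid library preparation, an observation from bench practice rather than a documented comparison. Your core facility is returning bead-purified DNA in water. Its cleanup replaces the elution buffer and washes away extraction carryover, so it covers either source of inhibition, and you can use the whole sample volume.

1. Read each tube on the Qubit.
2. Divide 400 by the concentration in ng/µl to get the volume of DNA. At 55 ng/µl that is about 7.3 µl, and at 100 ng/µl it is 4 µl.
3. Bring each sample to 7.5 µl with water and barcode according to the kit instructions.
4. Pool the twelve barcodes and sequence for 48 hours.
5. Assemble with Flye, trying Canu for any chromosome that stays open.

Your entire concentration range fits in the reaction, so book the sequencer and prepare all twelve at full input.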